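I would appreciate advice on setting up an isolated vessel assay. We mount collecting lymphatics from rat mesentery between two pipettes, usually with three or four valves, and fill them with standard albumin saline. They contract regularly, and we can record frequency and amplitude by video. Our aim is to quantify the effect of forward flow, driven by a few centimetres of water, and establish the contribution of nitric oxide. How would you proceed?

Most people would apply the gradient to the vessels they already have, then repeat with a synthase blocker. Unfortunately, segments this long seldom show inhibition at up to 4 cmH₂O, even with healthy endothelium, so there would be little to block. Their extra resistance probably keeps shear too low to release much nitric oxide.

If you can, trim to two valves, and expect frequency to fall by roughly half with flow. If length matters, put 1 mM L-arginine in the 0.5% albumin saline throughout the tubing, pipettes and lumen, and describe the resulting inhibition as enhanced. Either way, apply inlet/outlet pressures of 3/3, 4/2 and 5/1 cmH₂O for two minutes each.

Test the mechanism in separate two-valve vessels without arginine, before and after 100 µM L-NAME in the bath for 20–30 minutes. Arginine competes with the blocker, so inhibition surviving in a supplemented vessel cannot establish independence from nitric oxide. Raising L-NAME to 1 mM weakens contractions by itself.

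This advice rests on limited evidence, so try a few short and long segments first.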